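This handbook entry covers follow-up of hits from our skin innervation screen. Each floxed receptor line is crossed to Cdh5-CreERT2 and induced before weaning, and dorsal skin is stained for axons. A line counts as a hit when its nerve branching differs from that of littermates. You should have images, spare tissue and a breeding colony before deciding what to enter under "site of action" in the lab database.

1. Enter "Cdh5-expressing cells, including endothelium and perineurium." Entering "vessels" overlooks the nerve sheath, which makes VE-cadherin, recombines with this driver and can alter branching when it loses a receptor.
2. Map a sensitive reporter under your own regimen, since age and dose may affect labeling. In single optical planes, find CD31-negative sleeves around neurofilament-positive axons. Choose bundles of more than five fibers, because the thinnest rarely have a VE-cadherin-positive sheath.
3. Sort by reporter and measure the target in controls and mutants. CD31 selection would lose the Krt19-positive, Pecam1-negative perineurium. Check any Schwann and mural cells too. If non-endothelial cells never express the gene or retain it, the concern recedes.
4. Otherwise, repeat the deletion with a discriminating driver, as this is what justifies naming a cell type. Krt19-CreERT reaches perineurium without skin vessels. An endothelial entry requires a line proven to spare perineurium.
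5. In Krt19 crosses, compare branch points per labeled nerve structure with reporter-bearing controls. Deletion is sparse, so record negative results as unresolved.
6. Match hair cycle stages and examine follicles, because nerves remodel with the cycle and Krt19-CreERT also acts in follicles.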